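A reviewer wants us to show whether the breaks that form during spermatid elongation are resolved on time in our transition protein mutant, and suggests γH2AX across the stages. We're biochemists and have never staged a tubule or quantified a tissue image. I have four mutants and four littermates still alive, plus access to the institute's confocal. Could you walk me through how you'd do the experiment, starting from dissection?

I'd stain sections for γH2AX and stage them with peanut agglutinin (PNA), which labels acrosomes.

1. Dissect the testes, nick the capsules and fix overnight in 4% paraformaldehyde at 4°C. Have histology cut 5 µm paraffin cross-sections.
2. Dewax, rehydrate and heat in 10 mM citrate, pH 6, for 20 minutes at 95°C. Block in 5% goat serum.
3. Apply rabbit anti-γH2AX overnight at 4°C, starting at 1:500, then Alexa 647 secondary (1:500), Alexa 488 PNA (2 µg/mL) and DAPI for an hour. Stain all animals together with a no-primary control. Spermatocyte sex bodies are your positive control.
4. Image round tubules at 40× with fixed, unsaturated settings.
5. Stage blind using round spermatid acrosomes and spermatocytes, since mutant elongating nuclei may mislead. Group as I to III, IV to VI, VII to VIII, IX to X and XI to XII, and have a testis histologist check some.
6. Check in single confocal planes whether γH2AX follows the PNA signal. Acrosomal cross-reactivity is unconfirmed and not seen in every lab, but your controls would miss it. Only at stages with overlap, exclude the acrosome from scoring in both genotypes.
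7. In QuPath, score the percentage of positive elongating or condensed spermatids in about ten tubules per group per mouse. Compare genotypes using mice as replicates.

Signal normally peaks around stages IX to XII, so persistence into the following early stages suggests delay. Add TUNEL on adjacent sections, because γH2AX also depends on histone retention. Practise on a spare wild type first.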